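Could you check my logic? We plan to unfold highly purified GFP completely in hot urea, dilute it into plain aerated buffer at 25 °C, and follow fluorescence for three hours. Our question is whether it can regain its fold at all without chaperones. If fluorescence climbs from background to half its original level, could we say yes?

You're attributing a whole signal to one process, which inflates that process's contribution if another is helping. Polymer films offer an example: ignore their slipping over a coating, and their quick flattening gets wrongly credited to low viscosity. With GFP, 10–20% of recovery can come from a slow phase that is probably chromophore maturation, even without deliberate reduction. Anyone reporting folding fractions should fit it separately and exclude it if it matches the reoxidation rate after dithionite treatment.

To mislead you, though, that extra light would have to appear without folding. It can't, because an immature molecule must also fold before it matures and glows. Either source answers your question, so run the experiment as planned and take that recovery as a yes.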